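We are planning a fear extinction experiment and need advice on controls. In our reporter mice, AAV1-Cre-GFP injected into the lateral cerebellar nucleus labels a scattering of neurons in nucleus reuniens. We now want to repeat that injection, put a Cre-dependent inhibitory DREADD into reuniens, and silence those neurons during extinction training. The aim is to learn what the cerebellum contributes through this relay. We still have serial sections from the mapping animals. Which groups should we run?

First establish whose relay you would be silencing. Even a tidy cerebellar injection can infect the parabrachial nucleus, probably via the superior cerebellar peduncle. Parabrachial neurons could then pass Cre to reuniens. Silencing those recipients might alter extinction and pass every vehicle and fluorophore control without revealing anything about the cerebellum.

1. In your stored sections, survey the full ipsilateral parabrachial nucleus, including its external lateral part.

2. Use one exposure to compare its GFP with the injection center and ventrolateral thalamus. Faint nuclei fit synaptic transfer, whereas nuclei rivaling the center point to infection. This distinction is approximate.

3. Set aside mice with substantial infection or dense central and basomedial amygdala fibers. Among the remainder, ask whether reuniens labeling rises with trace infection.

4. Place a retrograde tracer in reuniens and look for lateral nucleus somata.

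If the projection is confirmed, run DREADD and fluorophore groups, each with drug and vehicle. Use small, dorsal cerebellar injections and repeat the histology in every behavioral animal, because no leak-free volume has been established.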